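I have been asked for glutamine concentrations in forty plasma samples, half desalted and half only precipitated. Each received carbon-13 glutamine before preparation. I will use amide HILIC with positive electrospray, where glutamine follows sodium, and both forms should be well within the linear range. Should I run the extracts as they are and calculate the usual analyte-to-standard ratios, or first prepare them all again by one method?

These extracts carry different backgrounds into the detector, and a background that dampens detection can make equal amounts look unequal. DNA from cat faeces, for instance, amplifies sooner when a solvent wash has removed PCR inhibitors.

Something similar may well happen here. Removing over 90% of plasma sodium can raise even the [M+2Na−H]⁺ areas of polar amino acids eluting after it, probably by easing suppression, whereas the earliest, least polar ones fall. Raw areas would mislead me.

However, my answer is a ratio. Carbon-13 glutamine goes through the same preparation, elutes at the same moment and forms the same ions. Whatever multiplies one area multiplies the other, and cancels. I will run the existing extracts, divide each protonated glutamine area by its labelled counterpart, and read concentrations from the usual calibration.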